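A yeast geneticist would expect longer Cas9 cutting to scramble a genome further. Yet days of cutting at repeated sequences leave diploid survivors about as altered as hours do. Most have lost Cas9, probably escaping early while cells that kept cutting died.

Hamster cells lacking the surface sugar heparan sulfate serve as negative controls for binding. Their stocks can contain sugar-making cells, of unknown origin, which take over within weeks and erase the contrast. In both cases, propagation favours cells without the intended property.

Exercise.

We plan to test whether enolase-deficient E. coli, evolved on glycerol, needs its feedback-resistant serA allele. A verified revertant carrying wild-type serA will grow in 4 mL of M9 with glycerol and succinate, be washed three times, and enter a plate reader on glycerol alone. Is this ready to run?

Solution. The handicapped strain multiplies where losing its handicap pays, so rare variants can spread. A fresh serA mutant, like Cas9-free yeast or a sugar-making hamster cell, would be mistaken for the intended type, and a necessary allele would seem dispensable.

The preculture must change, because its glycerol probably enriches suppressors even with succinate present. Grow about eight separate colonies, and the parent, in M9 with 40 mM succinate and xylose, starting at 5 to 10 mM. Why xylose helps is unknown. Wash, inoculate 20 mM glycerol at OD600 0.01, and include supplemented viability controls. Watch for at least five days, and sequence serA from any revertant that grows.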